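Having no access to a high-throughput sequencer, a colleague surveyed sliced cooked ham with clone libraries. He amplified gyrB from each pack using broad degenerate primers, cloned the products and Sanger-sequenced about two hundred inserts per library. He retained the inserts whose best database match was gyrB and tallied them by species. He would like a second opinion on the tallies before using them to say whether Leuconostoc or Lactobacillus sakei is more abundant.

Each clone captures one PCR product, and in Firmicutes these primers copy the paralogue parE as well as gyrB. Cloning inherits that mixture. Expect parE to make up around 60–90% of Leuconostoc products but only 30% of L. sakei products, so his selection could reverse their ranking. He should reassign every insert against both genes, add each species' gyrB and parE clones, and divide by all clones of either gene. Nothing should be halved. The proportions will be approximate, and cloning can add bias, which a mock library would help reveal.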